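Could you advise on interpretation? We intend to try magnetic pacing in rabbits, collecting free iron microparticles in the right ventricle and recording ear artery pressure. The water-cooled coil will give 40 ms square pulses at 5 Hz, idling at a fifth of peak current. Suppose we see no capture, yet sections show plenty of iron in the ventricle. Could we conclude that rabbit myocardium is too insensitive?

Your drive never wholly releases the thing it is supposed to move. An object under continuous pull tends to stay in contact with its target, so extra pull squeezes without producing a collision. In rats, an idle current like yours preserves the particle deposit while almost abolishing capture, probably because collisions are what excite the wall. I suspect the same in rabbits. Abundant iron with no pacing is just what that would produce, and you could be blaming the species for the waveform.

Give the particles a field-free interval lasting most of the cycle, even though some will be swept off. If capture fails, stay with the same animal, inject nothing more, and change to 40 ms on and 160 ms at a measured zero, with a low-coercivity core. Synchronized pressure beats would then implicate the idle current, while continued failure would leave sensitivity an open question.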